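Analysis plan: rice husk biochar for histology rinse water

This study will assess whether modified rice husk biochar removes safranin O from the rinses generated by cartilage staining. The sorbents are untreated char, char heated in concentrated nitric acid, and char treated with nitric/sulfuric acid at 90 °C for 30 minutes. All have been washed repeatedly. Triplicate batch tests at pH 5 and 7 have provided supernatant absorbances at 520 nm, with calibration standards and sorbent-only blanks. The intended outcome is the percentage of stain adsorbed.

No percentage will be released until spectral interference has been excluded for that sorbent and pH. Strong oxidation can leave biochar that continues to release soluble fragments after washing. These are thought to bind dye in the liquid and can produce a red shift of approximately 35 nm. A fixed-wavelength reading would then probably exaggerate removal. Sorbent-only blanks correct for fragment absorbance but cannot capture a change in the dye. Support for this effect is limited, and its relevance to safranin O and rice husk char will be determined as follows.

1. Each sorbent will be agitated in stain-free buffer at the batch dose and contact time, then centrifuged. Brown coloration will be logged as a warning, although colorless samples will also proceed to scanning.
2. Full visible spectra will be acquired for this extract, the treated stain solution and a stain-only control. The primary acceptance criterion is that the extract-subtracted spectrum agrees with the control in peak wavelength and shape, within the variation among replicates.
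3. Known stain concentrations will be prepared in solid-free extract, and their blank-corrected spectra will be compared with buffer standards. Disagreement will count as interference. This supporting control is derived from the proposed binding mechanism and has no established performance record.
4. For conditions with unchanged shape and response, adsorption will be calculated as 100 × (C0 − Cf)/C0. C0 denotes the stain concentration in the control, and Cf denotes the concentration remaining after treatment.
5. For conditions with a displaced band, the report will describe the leaching and shift and state that the assay cannot quantify adsorption. The sorbent will be excluded from rankings. Absorbance at the new maximum will not be substituted, because bound and free stain may differ in absorptivity. Any numerical result will require a separately validated procedure, either chromatography with spike recovery or extraction of stain from the solid.

Failed sorbents may be remade under milder conditions, such as peroxide/sulfuric acid treatment. Replacement batches must meet the same criteria.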